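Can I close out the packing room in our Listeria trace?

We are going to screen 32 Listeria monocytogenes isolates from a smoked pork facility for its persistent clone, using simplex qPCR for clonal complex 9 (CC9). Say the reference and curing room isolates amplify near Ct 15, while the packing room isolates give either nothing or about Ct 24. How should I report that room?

Best answer: Keep those isolates as candidates until you have positively identified them. Members of a CC9 clone can lack the assay's target, lmo1118, and those isolates test negative despite a working reference. Ct 24 settles nothing either, because other complexes can give such weak signals. Start your cutoff at Ct < 18.

Try the assays for your facility's other complexes, then check the leftovers by prs/plcA species qPCR. Report the packing room as pending, and sequence its unassigned L. monocytogenes for comparison with the resident clone.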